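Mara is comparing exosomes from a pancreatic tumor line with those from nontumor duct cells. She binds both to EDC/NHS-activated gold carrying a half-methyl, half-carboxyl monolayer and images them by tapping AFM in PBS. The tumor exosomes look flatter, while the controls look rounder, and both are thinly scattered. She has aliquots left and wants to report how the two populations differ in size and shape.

Question 1. Can she treat these images as showing the natural populations once she corrects for volume?

Answer. She cannot. Softer vesicles, as tumor exosomes are thought to be, may yield more to this surface, creating a shape difference that fades on another. Round controls prove little, because fragments and small survivors also look round. Most seriously, breakage or selective attachment can cut the apparent diameter by about half. Correcting for volume assumes intact, representative particles, so it leaves that error in place.

Question 2. How should she repeat the experiment?

Answer. She should move both samples to poly-L-lysine/glutaraldehyde mica, where exosomes tend to be more plentiful and stand higher. Fresh mica receives three 30-minute treatments: 100–200 µL of 0.01% (w/v) poly-L-lysine, 100–200 µL of 0.2% glutaraldehyde in water, and about 15 µL of exosomes in amine-free buffer. A thorough rinse in pH 7.2 PBS follows each. She then images within a day, still under PBS, tapping with a lever near 0.1 N/m.

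Question 3. How does she obtain sizes and decide whether to believe them?

Answer. For around 100 exosomes per line, she takes the height H and the width W halfway up. Provided they are rounded and much taller than the tip radius r, their diameter is D = W cos θ − 2r(1 − sin θ), with θ the tip half-angle. Their size in suspension is approximately (D²H)^(1/3).

She plots H/D against that size, reading a negative slope as greater flattening of larger exosomes. Low coverage without large particles suggests loss, and unusual breadth at ordinary height suggests aggregates. Since few data underlie the preference for mica, she checks each stock by electron microscopy and adopts the surface in closer agreement. She describes shapes as immobilized, because even mica leaves H/D near 0.6–0.7.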